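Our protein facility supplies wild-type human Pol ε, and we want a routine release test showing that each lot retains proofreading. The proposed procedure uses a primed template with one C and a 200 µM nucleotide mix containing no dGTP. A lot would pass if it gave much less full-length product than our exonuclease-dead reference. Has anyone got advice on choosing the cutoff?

Fix the substrate first, or you risk rejecting good lots. Fully functional Pol ε gets past C under those conditions at about the same frequency as your reference, usually by misinserting A. No cutoff can reliably separate them.

Build the test around one template A without dTTP, one G without dCTP, or one T without dATP. Specify 200 µM for each nucleotide present and a several-hundredfold surplus of primer-template. Scarce nucleotides can mask proofreading differences, while scarce DNA lets enzyme revisit stalled products.

Dose the lot and reference to equal four-dNTP activity. At 37 °C, stop a portion every minute through minute four. Record 100 × full-length / (full-length + stalled), counting only extended primers, and accept the mean only if the percentage is stable and ample primer survives.

This behaviour has not been consistent across laboratories, so validate your substrate with known good lots and the dead reference, then place the cutoff between their ranges. Confirm any failure directly by testing mismatched-primer excision without dNTPs.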